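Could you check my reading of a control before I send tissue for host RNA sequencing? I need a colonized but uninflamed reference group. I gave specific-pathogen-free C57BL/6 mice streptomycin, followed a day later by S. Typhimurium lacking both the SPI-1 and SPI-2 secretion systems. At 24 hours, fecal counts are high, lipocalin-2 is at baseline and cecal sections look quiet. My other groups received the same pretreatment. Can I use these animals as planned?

Yes, go ahead. High counts with little inflammation would make me suspect streptomycin if your strain lacked only SPI-2. Such strains can cause early colitis through SPI-1, and resistant ones do so more reliably after ampicillin. Yours also lacks SPI-1, so little inflammation is expected with either antibiotic, and the strain explains your result. Keep streptomycin across the groups, label these animals as colonized and uninflamed, and process their RNA alongside the other samples. Report the counts, lipocalin-2 and histology as support for that label.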